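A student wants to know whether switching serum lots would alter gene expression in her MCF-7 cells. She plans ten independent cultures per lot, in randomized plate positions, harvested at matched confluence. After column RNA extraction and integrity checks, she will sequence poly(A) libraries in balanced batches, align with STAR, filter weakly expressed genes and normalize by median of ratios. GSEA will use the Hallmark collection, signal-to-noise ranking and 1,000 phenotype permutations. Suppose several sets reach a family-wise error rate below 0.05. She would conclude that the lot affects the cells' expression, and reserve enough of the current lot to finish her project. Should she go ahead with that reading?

MCF-7 cells respond to estrogens and growth factors, whose concentrations vary between serum lots. A culture moved into a new lot could change its estrogen-responsive transcription within hours and its growth rate over days. That would be part of the effect she wants to detect. Faster growth could also cause crowding, but harvesting at matched confluence largely removes that explanation.

The cells might still be adjusting to the new serum at harvest, or might reach the target density at a different interval after feeding. This would matter if she were claiming a permanent change or naming the responsible serum component. However, she claims only that the lot affects expression, and even a temporary or growth-related shift could disturb a project midway. Cells also cool and lose carbon dioxide while waiting for lysis, which can induce stress genes, but nothing suggests that one lot would wait longer. Randomized positions, integrity checks and balanced batches cover the other likely handling biases.

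On the analysis side, correlated genes can make enrichment look stronger than it is. Phenotype permutation preserves those correlations, and ten independent cultures per lot allow far more than 1,000 distinct label arrangements. Hallmark sets overlap somewhat, so several hits could reflect one underlying response, but one real response is enough for her conclusion, and the family-wise threshold is conservative.

She should go ahead with that reading and reserve the current lot. The risk that such a result would be an artifact appears low, and she can be fairly confident that these two lots affect her cells differently under her culture conditions.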